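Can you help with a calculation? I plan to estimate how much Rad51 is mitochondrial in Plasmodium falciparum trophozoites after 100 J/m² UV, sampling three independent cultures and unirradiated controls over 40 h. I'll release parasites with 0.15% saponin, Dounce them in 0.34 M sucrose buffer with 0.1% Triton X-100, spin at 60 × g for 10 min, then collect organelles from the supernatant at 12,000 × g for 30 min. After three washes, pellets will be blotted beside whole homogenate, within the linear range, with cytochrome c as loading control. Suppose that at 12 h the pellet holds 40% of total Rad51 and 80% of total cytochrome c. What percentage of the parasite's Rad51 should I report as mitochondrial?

Correcting for mitochondrial recovery gives 40/0.80 = 50%, but that assumes all the pellet's Rad51 is mitochondrial. Your clearing spin makes this unlikely. Plasmodium nuclei are only about 1–2 µm across and would settle roughly a few millimetres in ten minutes at 60 × g. Many nuclei and chromatin fragments will remain suspended, pellet at 12,000 × g, and pellet again with every wash.

After UV, much of the Rad51 should be nuclear. If 80% were nuclear and half carried over, that would supply your entire signal. Cytochrome c cannot reveal this, and unirradiated controls won't correct it because UV changes Rad51's association with chromatin. Triton could also leak mitochondrial contents, although retaining 80% of cytochrome c makes that the lesser concern.

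You shouldn't report a mitochondrial percentage from this preparation, since 50% is probably a substantial overestimate. Report 40% of Rad51 in a crude organelle pellet. To measure the mitochondrial share, omit Triton, clear nuclei at roughly 1,000 × g, purify on a density gradient, and track histone H3 alongside a mitochondrial matrix marker. Apply the recovery correction once nuclear carryover is small and the remaining Rad51 is shown to be protease-protected.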